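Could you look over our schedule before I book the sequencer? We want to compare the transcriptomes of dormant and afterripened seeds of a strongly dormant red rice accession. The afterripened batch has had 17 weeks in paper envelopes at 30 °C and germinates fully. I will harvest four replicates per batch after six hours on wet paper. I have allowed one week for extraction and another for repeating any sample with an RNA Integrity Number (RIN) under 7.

Spend that spare week on a pilot beforehand, extracting both batches together. Expect the afterripened RIN to equal the dormant RIN minus roughly two, so 8 to 9 becomes 6 to 7. That figure rests on limited evidence, hence the pilot. Full germination does not guarantee intact RNA, and neither six wet hours nor repeated extraction is likely to close the gap. Arrange acceptance of values near 6, with one degradation-tolerant library protocol for everything. Record RIN as confounded with dormancy status, since correcting for it blindly can remove your signal.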